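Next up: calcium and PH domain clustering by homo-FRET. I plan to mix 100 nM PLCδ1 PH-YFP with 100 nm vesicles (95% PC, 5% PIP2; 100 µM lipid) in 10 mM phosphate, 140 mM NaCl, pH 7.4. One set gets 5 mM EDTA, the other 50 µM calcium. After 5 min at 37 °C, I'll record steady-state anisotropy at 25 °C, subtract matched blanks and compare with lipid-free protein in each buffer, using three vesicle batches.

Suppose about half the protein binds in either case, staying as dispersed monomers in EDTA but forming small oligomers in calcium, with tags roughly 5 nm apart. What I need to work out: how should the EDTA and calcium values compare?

Picture one of your PH-YFP molecules after mixing. It reaches a vesicle quickly, exchanges on and off PIP2, and settles into its new distribution as the sample cools to 25 °C. Once excited, it has about 3 ns to emit, during which the bulky YFP barrel barely turns. Could binding alone lower its anisotropy? The tag would have to become much more mobile, whereas tethering should leave its motion similar or slightly restricted. With half the protein bound in both conditions, that effect also largely cancels.

A bound monomer might still pass energy to a chance neighbour. However, 50 nM bound protein on about 50 µM outer-leaflet lipid gives roughly one tag per 700 nm², with nearest neighbours typically around 13 nm away. YFP's Förster distance is about 5 nm, so this background transfer is small and similar in both sets. An oligomer partner at 5 nm, by contrast, accepts energy about as fast as the tag decays, substantially depolarising the emission.

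The molecule also needs calcium to remain available throughout the wait. Phosphate will complex some of it, but at only 50 µM calcium, appreciable precipitation within minutes is unlikely. Losses would have to be large enough to abolish the oligomers you are supposing, and nothing in this brief handling suggests that.

You should therefore see lower anisotropy in calcium than in EDTA. The EDTA sample should sit close to its lipid-free control, at roughly 0.3, and the two lipid-free controls should agree. As a rough estimate, a randomly oriented pair at 5 nm loses a third of its anisotropy, and the unbound half of the protein dilutes that to a drop of about 0.05. Dark tags or similarly aligned partners would reduce it, so expect a decrease of a few hundredths, which should be measurable with your matched blanks.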